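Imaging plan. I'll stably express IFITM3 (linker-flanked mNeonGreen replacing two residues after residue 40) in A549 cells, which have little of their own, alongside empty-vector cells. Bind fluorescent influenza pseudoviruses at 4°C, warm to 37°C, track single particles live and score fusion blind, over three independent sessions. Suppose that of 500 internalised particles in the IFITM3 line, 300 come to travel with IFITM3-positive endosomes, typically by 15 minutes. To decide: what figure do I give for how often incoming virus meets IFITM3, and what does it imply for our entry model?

The denominator is internalised particles, so the figure is 300/500, or 60%, with uncertainty taken from the spread across the three sessions.

mNeonGreen is nearly twice the mass of IFITM3, so could I be following an inactive protein? The insertion sits between linkers in the flexible N-terminal region. It spares the sorting motif at residues 20–23, the amphipathic helix at about 59–68 and the palmitoylated cysteines, so there is good reason to expect normal targeting and activity. My plan also already tests this, since an inactive construct would allow as much fusion as the empty vector, and there is little native IFITM3 to mask that. I will report the fusion comparison beside the tracking.

I will state that about 60% of internalised particles come to travel with IFITM3-positive endosomes in this line, typically within 15 minutes. Encounters are therefore common and early enough to fit a model in which IFITM3 acts locally, in the endosomes carrying the virus, to block fusion.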